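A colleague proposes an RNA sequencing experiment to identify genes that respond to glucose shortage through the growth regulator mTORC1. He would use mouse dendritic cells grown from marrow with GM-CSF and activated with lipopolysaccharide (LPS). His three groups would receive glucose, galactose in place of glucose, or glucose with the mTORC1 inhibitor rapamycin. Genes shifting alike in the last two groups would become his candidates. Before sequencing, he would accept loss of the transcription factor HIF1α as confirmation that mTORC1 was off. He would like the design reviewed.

Most people would reach for galactose, as he does, because it slows glycolysis while still providing a sugar. In these activated dendritic cells, however, galactose leaves mTORC1 on and the energy sensor AMPK off. Lowering glucose shuts mTORC1 down and activates AMPK. His starvation group would lack the very event whose consequences he wants to catalogue, so he could miss real targets and credit mTORC1 with changes that arise another way.

His quality check would not warn him. Galactose and low glucose both prevent HIF1α accumulation in these cells, by different routes, so the samples would pass with mTORC1 active.

I recommend settling the culture conditions as follows before making any libraries.

1. Prepare glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin.
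2. Activate the cells with 100 ng/ml LPS for 8 hours, then wash them.
3. Culture them for 20 hours in a descending glucose series, such as 10, 5, 2, 1, 0.5 and 0 mM, with no other sugar. Include 10 mM glucose with 20 nM rapamycin.
4. Blot phosphorylated S6K and S6 to follow mTORC1, and phosphorylated acetyl-CoA carboxylase to follow AMPK. The rapamycin lane shows how much signal remains when mTORC1 is off.
5. Measure viability at every concentration, since dying cells would distort both the blots and the expression profiles.
6. Choose a concentration at which the cells stay viable and the mTORC1 markers approach the rapamycin level.

Genes that move alike under that condition and under rapamycin are reasonable candidates, although overlap alone does not prove that mTORC1 controls them. Galactose belongs in a separate experiment on slowing glycolysis with mTORC1 still active. For this project, he should sequence the 10 mM glucose, chosen low-glucose and rapamycin groups.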